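On a Western blot, the band for the kinase AKT can fade after many hours with certain inhibitors, for unknown reasons. If it halves, the ratio of phosphorylated to total AKT doubles without any extra phosphorylated protein. Whenever treatment reaches the yardstick, a relative result mixes two changes.

**Apply it**

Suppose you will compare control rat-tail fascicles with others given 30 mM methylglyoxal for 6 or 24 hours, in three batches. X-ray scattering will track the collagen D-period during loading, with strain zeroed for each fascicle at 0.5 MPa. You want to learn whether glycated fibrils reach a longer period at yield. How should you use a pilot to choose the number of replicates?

Your zero is set on material that has already been treated, so part of any effect may belong to the zero itself.

| Role | Blot | Tendon |
|---|---|---|
| Treatment | Inhibitor | Methylglyoxal |
| Falling reference | Total AKT | Starting period, D₀ |
| False reading | Exaggerated rise in phosphorylated protein | Longer period at yield |

A sample size based on the large strain difference could be far too small for your real question. And although blots can switch to a stable reference such as actin, borrowing the control D₀ would give taut, treated fibrils negative strains.

**What to do:** Expect methylglyoxal to take 1–2 nm off D₀, much of the roughly 2.4 nm that native fibrils extend before yield. Compare pilot D₀ values first. If they differ, make absolute D at yield and stiffness in MPa/nm your primary outcomes, with strain secondary. Choose replicate numbers from their scatter and the smallest differences worth detecting, and include batch as a factor.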